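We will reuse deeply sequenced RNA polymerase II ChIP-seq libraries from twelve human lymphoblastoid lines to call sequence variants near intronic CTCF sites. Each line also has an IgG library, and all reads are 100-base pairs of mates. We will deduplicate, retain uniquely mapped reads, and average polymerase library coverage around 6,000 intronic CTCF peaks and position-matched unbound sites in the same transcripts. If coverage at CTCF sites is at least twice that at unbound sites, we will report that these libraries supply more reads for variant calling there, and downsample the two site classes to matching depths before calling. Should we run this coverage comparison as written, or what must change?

Extra polymerase coverage at CTCF sites could have several origins. Polymerase may slow there, looping may crosslink the sites to promoters, or accessible chromatin may shear and be recovered more readily. I would need to separate these to claim pausing, but the proposed statement is only that the libraries supply more reads. A correctly mapped fragment carries the donor's sequence however it reached the tube. Subtracting or dividing by IgG would therefore distort the quantity of interest, which is the number of reads available.

Could the extra reads be illusory? PCR copies would add depth without information, but deduplication deals with those, and paired ends distinguish independent fragments well even at high coverage. Repeats could attract misplaced reads, although unique mapping of 100-base mates limits that considerably. Expression and distance from the promoter could skew the comparison, but the controls are position-matched within the same transcripts.

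An average can also conceal uneven coverage, with strong sites contributing disproportionately. That would matter if the claim were that every site is callable. It is a statement about a class of 6,000 sites, however, and the variant caller will assess depth at each position anyway.

The remaining thought is allelic bias, since ChIP can favour the more transcribed chromosome and make a heterozygote look homozygous. That limits genotyping from these libraries in general, but it does not make the read count wrong, and sites in the same transcripts should share much of that imbalance. The direct consequence of unequal coverage is greater power to detect variants at CTCF sites, which the planned downsampling already addresses.

Run the comparison as written. I am confident it measures what you intend to report. If CTCF sites reach the twofold threshold, state that these libraries supply more reads there, and downsample the two classes to matching depths before calling.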